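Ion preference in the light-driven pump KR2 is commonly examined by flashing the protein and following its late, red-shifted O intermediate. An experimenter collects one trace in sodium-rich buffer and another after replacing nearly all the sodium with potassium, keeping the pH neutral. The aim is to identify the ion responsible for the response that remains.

A KR2 trace in concentrated potassium includes a contribution from potassium itself, which is weakly pumped. Thus, approximately, O(potassium buffer) = background + potassium contribution. Substituting non-transported N-methyl-D-glucamine (NMG), at identical residual sodium, pH and ionic strength, leaves only the background, which is nearly zero at 1 mM sodium. Hence potassium contribution = O(potassium buffer) − O(NMG buffer).

Because amplitude depends on how O accumulates and absorbs, it can shift without altered transport, so its absence cannot prove proton pumping. Published findings vary, so verify the assignment with a potassium titration and current recordings.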